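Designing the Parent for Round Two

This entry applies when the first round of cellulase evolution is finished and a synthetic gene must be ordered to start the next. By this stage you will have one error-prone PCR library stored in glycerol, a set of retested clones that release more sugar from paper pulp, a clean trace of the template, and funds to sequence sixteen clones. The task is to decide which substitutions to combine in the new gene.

The customary design combines the mutations seen most often in the winners, but this also rewards anything that was abundant before screening. A variant hidden in the template can become the library's majority during amplification or cloning, and a useless change would then be built into every later round.

1. Plate the stored library with selection for the plasmid only, and pick four colonies without regard to activity. They represent what entered the screen, which the template trace cannot tell you.

2. Sequence those four and twelve winners. Protect this split even when money is short, because more winners cannot reveal starting frequencies.

3. Record all changes, silent ones included, and merge identical winners. A silent change that always travels with a substitution points to one ancestor, however much the clones differ elsewhere.

4. Mark changes present in both groups as probable background. A neutral change at frequency f reaches all k winners with probability f^k, so unanimity is unsurprising when f is near one. Estimate f from the unscreened colonies.

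5. Sequence more unscreened colonies before calling a change enriched. The chance of seeing it among n colonies is 1 − (1 − f)^n, which for four is 94% at f = 0.5 but only 59% at f = 0.2.

6. Shortlist the remaining substitutions, favoring those that cluster or share a chemical effect, because different routes to one outcome suggest a real benefit.

7. Build each candidate, and any shared substitution, singly in a clonally purified, verified parent. Compare them with that parent in fresh cells. Retest failed candidates with the shared change, since background can still influence function.

8. Combine the changes that helped, and assay the combined gene before mutagenizing it, since benefits do not always add.

How often libraries are skewed in this way is not well established, so let your own unscreened colonies decide.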